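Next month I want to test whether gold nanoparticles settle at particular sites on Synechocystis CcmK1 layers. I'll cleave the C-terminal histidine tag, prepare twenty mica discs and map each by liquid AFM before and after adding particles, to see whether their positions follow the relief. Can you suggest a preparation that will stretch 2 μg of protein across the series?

Cancel the cleavage, which would undermine both your budget and your relief map. Untagged CcmK1 takes magnesium and something like eight times more protein to assemble, leaving you a few discs of flat sheets. Tagged protein supplies a dished mosaic at loads you can afford. Those hollows may be natural or promoted by the tag, so attribute any particle preference to this particular layer. Coat each disc with 75 ng of tagged protein in 2 μL of 10 mM MES and 300 mM NaCl, at pH 6.5 and free of magnesium.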